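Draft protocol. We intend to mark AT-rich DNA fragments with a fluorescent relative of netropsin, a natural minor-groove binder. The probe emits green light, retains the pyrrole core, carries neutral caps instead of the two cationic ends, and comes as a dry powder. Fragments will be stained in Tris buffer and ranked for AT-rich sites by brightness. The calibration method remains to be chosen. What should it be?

Comments. The readout borrows a parent molecule's selectivity after some of its DNA contacts have been taken away. Where one contact both rewards the right site and penalises wrong ones, its loss can carry the ranking past equality. This probably explains why a colibactin analog without its charged center can prefer GC-centered DNA, although that evidence is limited.

Netropsin's ends help hold it in AT-rich grooves. If they also help exclude GC pairs, bright fragments could be wrongly scored as AT-rich. This is only a suspicion, since the retained core also discriminates against guanine.

Calibrate in a way that would reveal a reversed preference as well as a weakened one.

1. Prepare matched single-site duplexes, with the native site and single and double GC substitutions at its center and edges.
2. Titrate the probe and netropsin separately in the same buffer, measuring binding by calorimetry.
3. Compare each compound's order of affinities, including sites that netropsin rejects.
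4. Interpret brightness as AT-rich site content only if those orders agree and probe fluorescence follows binding.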